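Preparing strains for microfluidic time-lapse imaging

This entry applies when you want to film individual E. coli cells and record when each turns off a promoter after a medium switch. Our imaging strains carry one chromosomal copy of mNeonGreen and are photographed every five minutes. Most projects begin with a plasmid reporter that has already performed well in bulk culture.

One gene copy supplies far less protein than a multicopy plasmid, so a plasmid-proven degradation tag, even the intermediate AAV, can leave cells dark despite strong transcription.

1. Begin with ASV, because mNeonGreen's unusual sensitivity makes this slow tag enough for a roughly one-hour half-life.
2. Image beside nonfluorescent cells and a same-locus untagged strain, to distinguish excessive degradation from poor expression.
3. Block translation and time the halving of background-subtracted tagged intensity relative to untagged, because outcomes vary from lab to lab and your strain may differ.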